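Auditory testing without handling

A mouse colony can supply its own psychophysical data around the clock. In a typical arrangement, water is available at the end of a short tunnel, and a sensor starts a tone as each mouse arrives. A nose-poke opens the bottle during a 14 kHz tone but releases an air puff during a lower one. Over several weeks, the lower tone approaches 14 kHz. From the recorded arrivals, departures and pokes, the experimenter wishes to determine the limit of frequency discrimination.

Sensitivity is expressed as d′ = z(H) − z(F), where z is the inverse cumulative normal function and H and F are the withholding rates on punished and safe visits from the same days. Each is estimated as (pokeless visits + 0.5)/(visits + 1), and an animal's threshold lies where d′ equals 1.

This calculation assumes that every visitor came to drink. Many of the briefest probably did not, and their failure to poke drives both rates toward one. Near threshold, if a fifth of visits are of this kind, an unbiased mouse loses roughly a fifth of its d′, and its threshold is overestimated.

Such visits reveal themselves in the distribution of safe-visit durations, preferably before conditioning, as a narrow early peak nearly devoid of pokes. Where that peak exists, choose a boundary at its upper edge before computing d′. Omit all visits below this single boundary, whichever tone played and whatever the mouse did.

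The tone is already sounding during a short visit, however, so some omitted visits represent successful avoidance. Thresholds should therefore be stated both with and without omission, together with their sensitivity to nearby boundaries.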